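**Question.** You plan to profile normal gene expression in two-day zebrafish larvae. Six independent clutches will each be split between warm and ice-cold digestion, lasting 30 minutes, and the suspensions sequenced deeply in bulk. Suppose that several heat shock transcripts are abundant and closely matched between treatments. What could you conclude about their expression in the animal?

**Model answer.** Poor replication is the usual objection to finding no difference, but six paired clutches should expose a large one.

What matters more is that both groups are measured just after injury, when cells are displaying their reaction to damage. Newly fragmented intestinal organoids, for example, are harmed by a cytokine dose they tolerate after recovery, through an unknown mechanism. Here digestion supplies the injury at both temperatures, so calling the shared transcripts native risks overstating expression in the larva.

Their origin is undetermined. Cold reduces transcription but still permits heat shock induction, and triggers genes of its own. I would repeat the digests with 10 mM 4-thiouridine, protected from light, alongside unlabeled digests and intact larvae labeled for the same 30 minutes. After iodoacetamide alkylation, high T-to-C conversion confined to the labeled digests would indicate induction by the procedure, whereas high conversion in intact larvae too could simply mean rapid turnover.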